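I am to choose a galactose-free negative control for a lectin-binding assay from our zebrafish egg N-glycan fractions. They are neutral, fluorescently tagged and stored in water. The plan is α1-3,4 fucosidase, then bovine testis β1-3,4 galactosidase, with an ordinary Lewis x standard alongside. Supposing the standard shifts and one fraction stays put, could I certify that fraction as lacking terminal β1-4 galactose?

My certificate would rest on a test proven with just one version of the target. Recognition depends on local details, so another version can be plentiful and give nothing. I think of the diatom symbiont Richelia, counted by its orange glow: where it fluoresces red instead, its hosts look vacant on filters.

My orange glow is cleavage, and my standard vouches only for galactose on N-acetylglucosamine. I could end up supplying a galactose-bearing "negative", then dismissing real lectin binding as nonspecific.

Zebrafish eggs do have another version, a galactose bound β1-4 to the Lewis x galactose. The bovine enzyme leaves it alone, and it keeps fucosidase from working as well. So a motionless fraction proves too little.

I will get LC-MS compositions for every peak in the candidate and look for hexoses beyond three core mannoses and one galactose per antenna. Ambiguous peaks go to MS/MS. I will certify only a fraction whose compositions or structures exclude terminal galactose throughout.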